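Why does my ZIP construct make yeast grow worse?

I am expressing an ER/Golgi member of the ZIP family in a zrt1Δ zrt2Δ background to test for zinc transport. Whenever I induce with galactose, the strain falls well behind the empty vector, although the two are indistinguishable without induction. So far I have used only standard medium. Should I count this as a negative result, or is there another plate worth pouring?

Pour galactose plates with and without 20 µM TPEN, a cell-permeable chelator, and spot both strains, lowering the dose if your control struggles. Your result isn't yet negative, since these ZIPs can apparently cause cytosolic zinc excess even in uptake mutants.

The ZIP strain must itself grow better on TPEN, beyond any narrowing caused by a slower control. That would be consistent with transport into the cytosol, because chelation shouldn't relieve expression toxicity. Extra zinc is less telling, as an unrelated stress can also worsen sick cells. Evidence comes from one transporter, so check a transport-dead mutant too.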